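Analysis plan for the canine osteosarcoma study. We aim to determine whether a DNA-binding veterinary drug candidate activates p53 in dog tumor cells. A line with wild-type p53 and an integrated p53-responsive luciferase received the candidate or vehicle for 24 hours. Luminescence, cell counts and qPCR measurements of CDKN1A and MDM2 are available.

We will first repeat both assays alongside matched p53-knockout cells. Bleomycin, which damages DNA but spares nucleosomes, must activate the reporter only in parental cells. We will call the candidate's response p53-dependent only if knockout abolishes it. Remaining induction will indicate a p53-independent component.

Concordant assays are insufficient because nucleosome-destabilizing intercalators such as doxorubicin can drive integrated reporters without p53, and at least one similarly induces endogenous targets. That evidence comes from a few human lines, and laboratories disagree, so the analyst must use this comparison to check whether it applies to dogs.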